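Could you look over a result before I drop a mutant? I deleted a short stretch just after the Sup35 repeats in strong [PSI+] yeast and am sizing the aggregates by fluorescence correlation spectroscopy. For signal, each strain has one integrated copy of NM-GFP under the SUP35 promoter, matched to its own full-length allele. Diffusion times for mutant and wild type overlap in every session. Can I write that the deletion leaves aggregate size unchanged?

Keep the mutant for now. You have found no detectable difference in the presence of NM-GFP. An NM fragment joins the aggregates it labels and can erase a mutation's size effect, even at single copy, from the native promoter, with the matching deletion. More recordings would only repeat any such masking.

1. Start with wild-type and deletion strains that lack NM-GFP. Match their Sup35 levels, separate lysates by semi-denaturing agarose electrophoresis (SDD-AGE), and blot for Sup35. Your claim about the deletion should rest on this pair.
2. For spectroscopy, build fluorescent full-length Sup35 matching each allele. GFP is bulky, so confirm that the fusions function and the prion persists.
3. Run these strains beside the untagged pair. Return to the microscope only if the fusions preserve the direction and approximate size of any difference.

Masking is established for just one deletion, in one prion variant and strain background, so your null may be real. If the untagged strains also match, check seed recovery after brief guanidine treatment before dismissing a fragmentation defect.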